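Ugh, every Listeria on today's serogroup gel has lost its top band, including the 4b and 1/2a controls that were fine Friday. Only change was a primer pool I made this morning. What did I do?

My bet is that the new pool has the wrong primer amounts. In the standard Doumith multiplex, the top band is ORF2110 (597 bp) for 4b and lmo0737 (691 bp) for 1/2a, so one forgotten primer can't explain both.

1. The pool may be too dilute or unbalanced, letting the short products win. Check for 10 µM working stocks used in place of 100 µM, or prs added at full strength. The usual final concentrations are 0.2 µM for prs, 1.5 µM for lmo1118 and 1 µM for the rest.
2. You may have skipped or doubled up tubes, leaving several pairs incomplete. Remake the pool from fully thawed, mixed stocks, moving each tube to another rack as you add it.
3. If you diluted in ordinary TE, its EDTA may be tying up magnesium, which tends to hurt longer products first. Use water or 10 mM Tris.

Run both controls and a blank with today's pool, a fresh pool and Friday's if any remains, plus the two missing pairs individually. If the fresh pool works, discard today's and carry on. If only the individual pairs work, rebalance the pool. If those fail too, try fresh master mix and primer stocks.

Repeat all of today's samples, because a 4b missing its top band looks exactly like IIb.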